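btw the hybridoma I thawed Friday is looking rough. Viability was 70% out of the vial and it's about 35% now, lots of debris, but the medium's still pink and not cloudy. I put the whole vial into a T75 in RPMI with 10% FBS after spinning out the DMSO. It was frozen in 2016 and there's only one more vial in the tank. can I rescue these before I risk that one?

Yes, there's a fair chance, and I'd move them into a much smaller volume today. Hybridomas often crash for a few days after thawing, and a whole T75 probably left the survivors too sparse. Pink, clear medium fits with few growing cells and argues against bacterial contamination.

Collect everything, including loosely attached cells, spin at about 150 g for five minutes, and count. Resuspend at 3 to 5 × 10^5 live cells per mL, even if that means just a well or two of a 24-well plate. Use warm RPMI with 20% FBS, fresh glutamine and, if available, 5 to 10% hybridoma cloning supplement. IL-6 at about 1 ng/mL or mouse peritoneal feeder cells are good alternatives. Check the freezing records too, since the line may have depended on one of these or on 2-mercaptoethanol, and leave out any HAT for now.

Then disturb them as little as possible, gently replacing half the medium every two or three days. Don't chase the debris, because cleanup can cost more live cells than it saves. Look for bright, round cells in small clusters and a rising live count within three to five days, as percentage viability will lag. Expand only 1:2 when they approach 8 × 10^5 per mL.

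If the live count is still falling after a week, poor freezing or storage is more likely, and it's worth testing for mycoplasma. Keep the wells for two weeks anyway, since a few survivors can grow out. Thaw the last vial only once you have supplemented medium ready, and start it at the same high density. Save a small pellet from it for antibody variable-region sequencing, so you can make the antibody recombinantly if the line is lost.

As soon as either culture recovers, check that it still secretes your antibody and freeze several vials.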